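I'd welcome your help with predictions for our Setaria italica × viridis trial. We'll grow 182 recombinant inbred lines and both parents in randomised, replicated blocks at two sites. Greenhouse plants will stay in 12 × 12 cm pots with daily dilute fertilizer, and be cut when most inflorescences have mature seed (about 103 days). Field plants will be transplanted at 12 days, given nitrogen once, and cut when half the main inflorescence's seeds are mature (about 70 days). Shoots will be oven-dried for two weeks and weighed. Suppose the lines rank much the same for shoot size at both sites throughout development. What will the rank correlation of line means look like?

A rank correlation depends only on the order of the lines, so the sites can differ greatly in average shoot weight without weakening it. Pots, fertilizer and field conditions may stretch or compress the range of weights, but that matters only if it reshuffles the lines.

The feature I'd look at hardest is the harvest timing, at about 103 days in the greenhouse and 70 in the field, using different maturity criteria. That could lower the correlation if lines that were small early on overtook the others during the extra month, or if the pots held large lines back until their advantage disappeared. Either would require substantial changes in rank, however, and you are supposing that the order stays much the same at both sites throughout development. The two harvests therefore sample essentially the same ordering at different stages.

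Two weeks of oven drying removes differences in water content, while randomised, replicated blocks limit the influence of position and individual plant variation on the means. Some lines of similar size will still swap places through sampling error, but a cross between a crop and its wild relative should provide a wide spread of sizes, and 182 lines will give a fairly precise estimate.

Expect a strong positive Spearman correlation, somewhat short of 1, with largely the same lines heaviest and lightest at both sites.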